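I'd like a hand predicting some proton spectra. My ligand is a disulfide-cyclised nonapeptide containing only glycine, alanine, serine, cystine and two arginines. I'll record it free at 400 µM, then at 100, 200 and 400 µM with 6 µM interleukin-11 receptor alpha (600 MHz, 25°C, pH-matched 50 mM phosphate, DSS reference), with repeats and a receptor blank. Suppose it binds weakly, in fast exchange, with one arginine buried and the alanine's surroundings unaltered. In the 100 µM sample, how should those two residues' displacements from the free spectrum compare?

In fast exchange, each proton gives one signal at the population-weighted average of its free and bound positions. Its displacement is therefore the fraction of peptide bound multiplied by the full shift change on binding. With one site per receptor, 6 µM protein can hold at most 6% of a 100 µM ligand. A Kd of 100 µM would give roughly 3% bound, and a Kd of 1 mM roughly 0.5%.

Burial can move arginine side-chain protons by a few tenths of a ppm, or more beside an aromatic ring. Taking 0.5 ppm as an illustration, 3% bound gives 0.015 ppm, or 9 Hz at 600 MHz, while 0.5% gives only about 1.5 Hz. The alanine spends the same fraction of its time bound, but its free and bound positions coincide, so averaging leaves it where it was.

With changes this small, it is reasonable to ask whether diluting the peptide from the 400 µM reference could move the peaks by itself. That would need appreciable self-association or a change in protonation. A short, cationic peptide with no aromatic or large hydrophobic residues has little reason to associate at these concentrations. It also has no side chain that titrates near neutrality, and your samples are well buffered and pH-matched, so the free spectrum is a suitable reference.

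**The buried arginine should show the larger displacement, roughly thousandths to hundredths of a ppm, while the alanine should stay put within the scatter of your repeats.** The direction depends on the pocket, with an upfield move likely if the side chain lies over an aromatic face. Follow the arginine β, γ and δ protons against the alanine methyl doublet. The arginine displacement should be greatest at 100 µM and shrink at 200 and 400 µM, though only slightly if the Kd is in the millimolar range.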